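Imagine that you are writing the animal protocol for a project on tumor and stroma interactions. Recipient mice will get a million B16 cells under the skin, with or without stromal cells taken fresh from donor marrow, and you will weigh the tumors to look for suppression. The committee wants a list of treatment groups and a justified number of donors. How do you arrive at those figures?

Settle the stromal dose first, at one cell per ten tumor cells, because your donor count follows from it. You might expect that more donors would buy a bigger effect. In this model, however, one per ten reduces growth, equal numbers do little, and two per tumor cell give control-like tumors.

So budget 10⁵ stromal cells for each main treatment mouse. For the first cohort, add tumor-only controls and a group given 2 × 10⁶ cells from the same preparation, with a million B16 cells throughout. Total the stromal cells and divide by your yield per donor after CD45 depletion. Each high-dose recipient takes twenty times as many cells as a low-dose one.

Can you promise the committee that it will work? You can stand behind starting low, and behind reducing the stroma after a high-ratio null. You can't promise the outcome, since labs get differing results. That first cohort is your check: at about two weeks, low-dose tumors should weigh less than both other groups. Request donors for that comparison, and budget the later cohorts at one per ten.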